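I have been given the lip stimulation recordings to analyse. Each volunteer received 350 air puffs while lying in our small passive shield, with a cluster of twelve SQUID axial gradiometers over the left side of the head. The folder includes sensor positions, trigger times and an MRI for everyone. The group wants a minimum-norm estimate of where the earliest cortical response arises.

These data arise when cortical currents produce a field that is stronger at each channel's lower coil than at its oppositely wound upper coil. The channel reports the difference.

A dozen clustered channels in a passive shield makes me think of homogeneous field correction. With single-axis magnetometers, nearly uniform interference can survive reference regression, and projecting it out can improve signal-to-noise ratio even at the cost of half the amplitude. But these are gradiometers. A uniform field threads both coils equally and cancels before it is recorded, apart from slight imbalance. The hardware has already done that job, so I have no reason to give up three of twelve dimensions.

I will follow the ordinary route. I will filter, remove bad channels and trials, epoch around the puffs and estimate the noise covariance from the baseline. Then I will average and compute the minimum-norm solution with a lead field that models both coils. Before reporting the maximum, I will confirm that it lies where the array has good sensitivity.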